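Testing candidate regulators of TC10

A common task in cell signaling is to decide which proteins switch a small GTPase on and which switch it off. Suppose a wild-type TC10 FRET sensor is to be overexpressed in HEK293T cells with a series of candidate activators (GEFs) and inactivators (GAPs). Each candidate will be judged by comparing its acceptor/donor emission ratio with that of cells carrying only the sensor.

One preparation serves the two searches poorly, because handling sets the starting signal. This sensor is nearly fully active in fixed, attached monolayers, leaving little room for activation. In serum-starved, trypsinized, chilled suspensions it sits at baseline, where even a real GAP would appear ineffective.

Match the preparation to the expected change, always treating sensor-only controls identically. For GAPs, fix unstarved cells where they grow and look for a decrease, with p50RhoGAP as the positive control. For GEFs, use the starved, cold suspension and look for an increase.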